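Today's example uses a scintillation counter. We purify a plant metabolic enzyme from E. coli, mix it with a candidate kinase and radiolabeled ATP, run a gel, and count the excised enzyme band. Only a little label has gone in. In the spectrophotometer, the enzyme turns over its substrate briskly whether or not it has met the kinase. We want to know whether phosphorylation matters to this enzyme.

The counter sees only newly added phosphate. Bacterial Ser/Thr kinases may already have filled the sites and switched the enzyme on. Nobody knows how often this happens, so check. Strip a portion with lambda phosphatase, remove the phosphatase, and give half of that portion kinase and ATP. Assay equal amounts of untreated, mock-treated, stripped and rephosphorylated enzyme, and repeat the labeling. Better labeling after stripping suggests that sites were occupied. If activity falls and then recovers, phosphorylation probably promotes it. Call phosphate dispensable in this assay only if activity survives removal verified by, for example, intact mass spectrometry.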